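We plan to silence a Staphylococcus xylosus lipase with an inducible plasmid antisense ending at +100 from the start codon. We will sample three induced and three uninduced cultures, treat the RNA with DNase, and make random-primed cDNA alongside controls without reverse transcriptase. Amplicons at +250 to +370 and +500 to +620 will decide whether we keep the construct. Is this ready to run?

Most people would ask about contaminating DNA, but your digestion and controls already cover that. I am more interested in the assumption behind both assays, that a distant part reports the fate of the whole. When two measurements rest on one premise, a fault in it misleads both, and their agreement merely feels like confirmation.

Toxicologists meet this when filming airway cilia. Beat frequency and moving area can both look substantial in mostly dead tissue, possibly because debris moves the pixels from which both are calculated.

Your two numbers both come from RNA beyond the antisense. That RNA can persist while signal at the binding site collapses, probably because the message is cut there and its tail survives. Both assays would understate knockdown, and you would abandon a good construct. Findings differ between laboratories, so this needs testing for your lipase.

Before running, add a primary amplicon across the boundary of the targeted region. Put the forward primer at about +10 to +30 and the reverse at about +160 to +200. Don't put both inside, where they would detect the antisense itself. Confirm that plasmid free of chromosomal DNA gives no meaningful product, and that inducer leaves the signal unchanged in empty-vector cells. Keep your downstream pairs, but report each separately. If only the straddling signal falls, record a local loss of RNA.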